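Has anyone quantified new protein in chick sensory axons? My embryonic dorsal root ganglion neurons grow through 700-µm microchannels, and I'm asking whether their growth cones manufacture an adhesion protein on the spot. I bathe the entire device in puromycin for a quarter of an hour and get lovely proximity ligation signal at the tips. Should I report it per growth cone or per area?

Use tubulin-positive area, but relabel first. Even when only cell bodies receive puromycin, signal can turn up that far away in that time, so bathing everything leaves its source unknown.

Give puromycin to the axon side alone, at lower volume, and fix immediately. Look for signal exceeding that in inhibitor-pretreated axons while the cell bodies stay negative. Then swap sides and volumes in a matched device: cell bodies should be positive, and axonal signal above background is your crossover. Evidence for this effect is narrow, so let that swap tell you its size in chick.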